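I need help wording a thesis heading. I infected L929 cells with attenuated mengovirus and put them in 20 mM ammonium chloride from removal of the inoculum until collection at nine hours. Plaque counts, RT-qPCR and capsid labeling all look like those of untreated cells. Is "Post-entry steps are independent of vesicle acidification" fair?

For now, write "Final yield is unchanged under continuous ammonium chloride." Your three assays examined one dosing schedule. All three could fall steeply if that concentration first arrived while the virus was multiplying exponentially. How often this happens is unknown, so check directly.

Locate the steep part of your one-step growth curve. Give parallel dishes their first dose at hourly intervals from adsorption through the plateau, changing control medium alongside, and collect everything at nine hours. Your original heading holds only if no addition lowers yield and a pH probe confirms neutralization.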